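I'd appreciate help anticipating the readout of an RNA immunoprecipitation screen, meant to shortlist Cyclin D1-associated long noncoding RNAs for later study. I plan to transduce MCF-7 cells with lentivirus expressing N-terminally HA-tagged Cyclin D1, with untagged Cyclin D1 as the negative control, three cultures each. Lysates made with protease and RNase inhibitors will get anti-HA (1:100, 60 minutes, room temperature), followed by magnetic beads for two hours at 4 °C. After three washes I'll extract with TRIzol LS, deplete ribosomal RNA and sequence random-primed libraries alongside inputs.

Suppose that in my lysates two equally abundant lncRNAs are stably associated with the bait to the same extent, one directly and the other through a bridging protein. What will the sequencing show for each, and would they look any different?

Native RNA immunoprecipitation recovers whole complexes that survive washing, and sequencing counts their RNA regardless of which protein touched it. Both lncRNAs should therefore be enriched over input and the untagged control to roughly the same degree, and you won't be able to tell direct from bridged binding. Raw counts may differ with transcript length, which normalizing to input largely removes.

Could tagging or overexpression create an association? That bears on whether a hit also binds endogenous Cyclin D1, but both RNAs are already equally associated in your lysates, so this readout is unchanged. Shortlist both, and use UV crosslinking with stringent purification (CLIP) later to identify direct contact.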